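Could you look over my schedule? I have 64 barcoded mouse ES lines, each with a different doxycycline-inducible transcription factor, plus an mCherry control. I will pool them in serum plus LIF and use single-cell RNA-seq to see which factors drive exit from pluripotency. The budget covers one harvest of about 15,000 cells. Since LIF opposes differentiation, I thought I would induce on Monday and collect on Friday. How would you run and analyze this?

Collect on Tuesday, about 24 hours after induction. Strong factors will already have reshaped expression despite LIF. After that, their cells cycle more slowly and die more often while the others keep growing. A line losing one doubling per day retains about half its representation on Tuesday but only a sixteenth on Friday. You could detect nearly every barcode and still be unable to test your best factors.

The evidence for this timing is narrow, so first induce a few known strong and weak factors in separate wells. Follow markers, cell numbers, and death at 12, 24, 48, and 72 hours, and adopt the earliest clear response.

For analysis, drop the 64 factors' own genes and compute roughly 50 principal components. Take each cell's distance from the mCherry centroid, subtract the mean control distance, and divide by the controls' standard deviation. Use Mann–Whitney tests against mCherry at adjusted P < 0.01. Repeat with pluripotency and lineage genes, check which way they move, and report cell counts. Expect emerging programs at this stage, since mature cell types take longer.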